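A cell under strain may lose the very feature by which we recognise it. After a large spinal dose of a fluorescent gene vector, some of the brightest sensory neurons no longer take up the Nissl stain used to find neurons, possibly because overexpression disrupts protein synthesis. Counting only stained cells then understates delivery. The omissions are concentrated among the cells most changed by the procedure.

Exercise.

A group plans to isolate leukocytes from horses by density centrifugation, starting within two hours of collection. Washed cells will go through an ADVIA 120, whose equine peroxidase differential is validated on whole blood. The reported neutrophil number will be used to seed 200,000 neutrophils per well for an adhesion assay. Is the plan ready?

Solution. The identifying stain has been validated on undisturbed cells, but will be used on disturbed ones. Centrifugation stands where the vector stood, and peroxidase staining replaces the Nissl stain. One difference is that pale neutrophils would remain in the total under a wrong name, so the classification is what needs replacing. If neutrophils are undercounted, each well will receive more than intended.

The plan needs a check first. Human neutrophils release myeloperoxidase even in gentle isolation, and this analyser assigns some to the monocyte gate. For horses, treat that as a suspicion. Compare the first suspensions' automated differentials with 400-cell counts on stained cytospins, and inspect the plots against whole blood. Enzyme release should shift neutrophils left in the peroxidase plot without moving them in the nuclear baso plot. Meanwhile, confirm the baso total with a counting chamber, and seed using that total multiplied by the cytospin's neutrophil fraction.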